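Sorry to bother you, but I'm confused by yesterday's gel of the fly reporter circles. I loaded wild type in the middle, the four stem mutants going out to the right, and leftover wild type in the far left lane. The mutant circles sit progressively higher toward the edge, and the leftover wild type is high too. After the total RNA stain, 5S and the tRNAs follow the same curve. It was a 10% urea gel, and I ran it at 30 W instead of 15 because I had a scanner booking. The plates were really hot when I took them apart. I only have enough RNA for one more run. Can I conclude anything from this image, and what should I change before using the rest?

Your gel almost certainly smiled from overheating. At 30 W the middle got hotter than the edges and ran faster. The outer wild type, 5S and tRNAs all follow the same curve, so the trend is no evidence that your mutants differ.

You can still see which constructs give a band at roughly the circle position, and estimate abundance against 5S. Compare each circle's migration with 5S in its own lane to spot large shifts, but don't trust subtle ones. If you only needed to know that the bands are there, this may be enough.

For the last run:

- Go back to 15 W, pre-run for 20 to 30 minutes, and keep the plates around 45 to 50°C. Clamp on an aluminum plate if you have one.
- Use the central lanes, with wild type on both sides of the mutants if there's enough.
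- Match volumes and salt, flush the urea from the wells, and put loading buffer in empty lanes.
- Rehearse with expendable RNA to check that 5S runs straight.
- Allow about twice the run time when booking the scanner. If time gets tight, stop early rather than raising the power.

Before loading, hold back about 100 ng of each sample so you can still check the junctions by RT-PCR.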